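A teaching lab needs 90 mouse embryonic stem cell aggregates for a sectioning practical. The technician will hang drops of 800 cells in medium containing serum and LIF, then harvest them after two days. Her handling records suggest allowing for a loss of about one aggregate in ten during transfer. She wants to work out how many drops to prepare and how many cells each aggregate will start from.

Budgeting for several aggregates per drop would leave the class short. That expectation applies to drops of serum-free N2B27, where cells gather into multiple unequal clusters. These drops contain serum and LIF, so the usual rule of one aggregate per drop applies.

It follows that D drops form D aggregates, of which 0.9D survive transfer. Setting 0.9D = 90 gives D = 100. Because each drop's cells collect together, each aggregate starts from approximately 800 cells. She should hang 100 drops, add a few spares and harvest as usual.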